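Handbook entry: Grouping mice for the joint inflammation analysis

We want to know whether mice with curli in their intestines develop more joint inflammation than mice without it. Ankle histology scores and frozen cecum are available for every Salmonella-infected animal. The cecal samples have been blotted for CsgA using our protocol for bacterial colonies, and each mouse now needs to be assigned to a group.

1. Postpone grouping, because tissue curli can survive the colony protocol's single acid treatment and stay in the well.
2. Disperse the washed, SDS-insoluble pellet from 50 mg of tissue in 500 µL of 90% formic acid in a hood. Freeze at −80°C for 1 hour and lyophilize for 24 hours in acid-compatible equipment. Complete three rounds to release CsgA.
3. Blot the wells too, because signal confined there calls for further rounds.
4. Score monomer (15–17 kDa) and dimer. Label blanks "not detected", since three rounds may not release everything.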